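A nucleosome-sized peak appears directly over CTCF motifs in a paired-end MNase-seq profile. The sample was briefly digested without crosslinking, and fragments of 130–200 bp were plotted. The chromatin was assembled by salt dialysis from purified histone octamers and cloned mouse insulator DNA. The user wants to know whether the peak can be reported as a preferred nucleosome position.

Histones were the only proteins used to assemble this chromatin, so no CTCF is present to protect the motif. The ordinary nucleosome interpretation applies.

A central peak needs more care in lightly digested native chromatin from cells. There, occupied CTCF or REST sites can yield fragments near 122–137 bp, which overlap the usual selection. Those are then followed separately from 162–188 bp flanking fragments. Reports differ between labs, so such samples call for a length-by-position plot and for histone and factor ChIP. An unoccupied motif cannot create that ambiguity, and discarding 147 bp fragments here would waste useful data.

Keep the existing mononucleosome window, or use about 138–161 bp if you want core particles specifically. Count midpoints in 10 bp bins, apply three-bin smoothing, and scale to the mean of the region. As with any reconstitution, compare against digested naked DNA to allow for the enzyme's sequence preferences. If the peak is reproducible and that control does not explain it, report it as a preferred nucleosome position on this DNA in vitro.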